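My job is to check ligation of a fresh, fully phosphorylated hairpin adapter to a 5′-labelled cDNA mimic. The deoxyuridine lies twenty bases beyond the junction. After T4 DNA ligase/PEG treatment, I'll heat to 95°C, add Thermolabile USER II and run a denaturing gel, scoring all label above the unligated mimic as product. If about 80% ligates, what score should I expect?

Missing phosphate would be most people's worry, but this adapter is fully phosphorylated. I notice instead that an enzyme has to work in another reaction's remains, which can suppress it and make a result read low. Indeed, USER II opens only about a tenth of ligated product in heated ligase/PEG mixtures, which is why library preparations need a column and fresh buffer first.

For that to bias me, my score would have to depend on opening. It doesn't. An uncut product carries the whole adapter, and a cut one keeps about twenty extra bases. Both retain the label and run above the unligated mimic, so poor cleavage only redistributes signal between bands that I add together.

I expect about 80%. I'll add the enzyme directly, run the gel, and divide the summed upper bands by the lane's total label.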